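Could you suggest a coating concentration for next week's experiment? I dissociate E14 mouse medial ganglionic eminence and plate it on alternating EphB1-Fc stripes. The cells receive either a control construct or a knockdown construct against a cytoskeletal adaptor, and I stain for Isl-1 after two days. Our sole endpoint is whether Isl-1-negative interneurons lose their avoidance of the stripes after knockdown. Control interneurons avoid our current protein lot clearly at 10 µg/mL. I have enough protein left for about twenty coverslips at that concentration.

The usual approach is to coat at 10 µg/mL, and its flaw is that a dose that repels one population can be too weak to stop another. Striatal neurons can therefore look indifferent to EphB1, and you would need to try about five times as much before calling them unresponsive.

Your only endpoint, however, is interneuron avoidance, which this lot already produces. You are drawing no conclusion about cells that might stop, so stay with the standard dose.

1. Precluster 10 µg/mL EphB1-Fc with 30 µg/mL fluorescent anti-human IgG. Prepare Fc-only controls with matching molarity and antibody.
2. Coat for 30 minutes at 37°C, then overlay laminin and poly-L-lysine.
3. Plate about 750 cells/mm² and fix after two days.
4. Count transfected Isl-1-negative somata on and off the stripes, and divide each count by the corresponding area.
5. Use these densities to calculate D_on/(D_on + D_off) for each construct.

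Fc controls should sit near 0.5. If the adaptor contributes to avoidance, knockdown should move the EphB1 score upward toward that value.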